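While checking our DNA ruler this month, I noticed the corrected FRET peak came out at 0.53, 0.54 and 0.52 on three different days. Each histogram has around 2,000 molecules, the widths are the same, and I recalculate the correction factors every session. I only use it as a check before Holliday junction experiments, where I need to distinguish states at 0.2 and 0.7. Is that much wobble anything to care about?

No, that's good reproducibility. Your peaks sit within 0.01 of 0.53, which is normal for corrected single molecule FRET measured on different days. The entire spread is only 4% of the gap between your junction states, so it won't affect your ability to tell them apart.

With 2,000 molecules, the fitted error on each peak may be just a few thousandths, which can make the differences look significant. That error leaves out the uncertainty in the correction factors, though. Near the middle of the FRET range, a 4% change in gamma alone moves the peak by about 0.01, and you can easily get that from estimating it afresh each session. The unchanged widths are also reassuring.

Keep logging the peak, width and correction factors, and treat roughly 0.50 to 0.56 as a working pass range. I'd only check the channel registration and corrections if the peak fell outside that, moved steadily one way over several sessions or became clearly broader. On these numbers, go ahead with the junctions.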